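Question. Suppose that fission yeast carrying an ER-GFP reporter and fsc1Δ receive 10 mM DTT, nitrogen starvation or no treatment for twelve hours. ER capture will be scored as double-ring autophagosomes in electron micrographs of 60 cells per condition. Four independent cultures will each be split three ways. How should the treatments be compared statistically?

Model answer. Broad stresses can distort a comparison when cells must generate the signal themselves. Anti-androgens, for example, can raise a viability dye's fluorescence without adding cells, apparently by increasing dye conversion. DTT can inhibit the vacuolar proteolysis that frees GFP, so it may rank falsely below starvation on cleavage blots.

That bias requires a readout dependent on digestion. These structures are counted directly, in a mutant that holds them outside the vacuole, so the counts need no adjustment.

Calculate double rings per cell for each culture and condition. Compare DTT with starvation by a paired analysis, taking the four cultures as replicates, and report the difference in capture with its confidence interval.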